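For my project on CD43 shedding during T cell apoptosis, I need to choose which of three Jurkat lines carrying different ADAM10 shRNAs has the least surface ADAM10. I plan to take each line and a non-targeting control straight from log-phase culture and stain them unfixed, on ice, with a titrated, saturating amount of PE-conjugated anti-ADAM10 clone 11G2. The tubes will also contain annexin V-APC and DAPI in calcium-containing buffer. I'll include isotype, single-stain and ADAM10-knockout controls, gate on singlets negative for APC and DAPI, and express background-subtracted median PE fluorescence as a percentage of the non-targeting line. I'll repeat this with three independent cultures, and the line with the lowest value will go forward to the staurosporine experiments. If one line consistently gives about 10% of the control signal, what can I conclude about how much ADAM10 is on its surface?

With intact cells on ice, the antibody reaches only what is outside, and there should be very little internalization during staining. Because you are using a directly labeled antibody at saturation, the PE signal above background should be close to proportional to the number of accessible ADAM10 molecules. What we need to ask is whether anything could break that proportionality differently in a knockdown and the control.

Dying cells would be my first concern, since apoptosis can change surface ADAM10 and leaky cells take up antibody nonspecifically. A somewhat toxic shRNA could then distort the result. But you are using log-phase cultures and excluding both annexin V and DAPI positive cells, with the calcium that annexin needs, so that explanation is largely removed. Jurkat cells also grow in suspension, so there is no detachment enzyme to clip the epitope.

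Background matters a good deal when only a tenth of the signal remains. Here your knockout shows what zero looks like and establishes specificity, while the single stains take care of spillover and the singlet gate removes doublets. Could the protein be present but hidden from 11G2? An shRNA reduces how much protein is made without changing its sequence, and all four lines share a background, so there is little reason to expect masking in just one, certainly not on a tenfold scale. Agreement across three independent cultures also makes a bad tube or an odd day an unlikely explanation.

You can therefore conclude, with good confidence, that a typical viable cell in that line carries about one tenth as much surface ADAM10 as a typical non-targeting control cell, a reduction of roughly 90%. That is a measure of relative abundance before treatment, which is exactly what you need to choose among the lines. How much the reduction affects CD43 shedding is what your next experiment will tell you. Run the comparison as planned, and if that line is the lowest, take it forward to the staurosporine experiments.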